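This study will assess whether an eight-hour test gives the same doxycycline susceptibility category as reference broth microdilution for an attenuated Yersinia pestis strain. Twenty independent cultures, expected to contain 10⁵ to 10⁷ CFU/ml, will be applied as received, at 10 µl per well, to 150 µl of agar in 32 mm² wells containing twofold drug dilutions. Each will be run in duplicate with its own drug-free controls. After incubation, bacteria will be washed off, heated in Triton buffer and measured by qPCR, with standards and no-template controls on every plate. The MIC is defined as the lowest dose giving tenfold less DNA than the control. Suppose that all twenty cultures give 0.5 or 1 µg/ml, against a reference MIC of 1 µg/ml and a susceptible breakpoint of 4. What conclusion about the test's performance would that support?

What the qPCR sees is target DNA, whether from growing, arrested or dead cells. Doxycycline mainly arrests growth, so a tenfold gap requires the control to outgrow the treated wells by at least 3.3 doublings. Eight hours allows roughly four to six, which is a modest margin. But if growth were inadequate, or dead-cell DNA dominated, I would see similar signals across the series and get no MIC. I would see the same if the drug did nothing. Twenty endpoints near the reference value therefore show that the window was sufficient.

I also wonder about the hundredfold inoculum range, which puts about 10³ to 10⁵ cells in each well. Could the dense samples deplete the drug or saturate their controls? At 1 µg/ml, a well holds 150 ng of doxycycline, or roughly 2 × 10¹⁴ molecules, vastly more than those cells could bind. Even the highest load is close to that of a standard microdilution well and leaves ample room to grow. Each culture's own control cancels the starting amount. To change the category, density would have to push the MIC above 4, at least three dilutions above the reference, whereas all the results lie within one dilution of each other.

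I would conclude that the test performs well for this strain, with 20 of 20 cultures agreeing in category and falling within one dilution of the reference, without inoculum adjustment over the range tested. The readings of 0.5 are within normal MIC variation. That supports the eight-hour test for the stated purpose, although a single susceptible strain does not measure how reliably it detects resistance.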